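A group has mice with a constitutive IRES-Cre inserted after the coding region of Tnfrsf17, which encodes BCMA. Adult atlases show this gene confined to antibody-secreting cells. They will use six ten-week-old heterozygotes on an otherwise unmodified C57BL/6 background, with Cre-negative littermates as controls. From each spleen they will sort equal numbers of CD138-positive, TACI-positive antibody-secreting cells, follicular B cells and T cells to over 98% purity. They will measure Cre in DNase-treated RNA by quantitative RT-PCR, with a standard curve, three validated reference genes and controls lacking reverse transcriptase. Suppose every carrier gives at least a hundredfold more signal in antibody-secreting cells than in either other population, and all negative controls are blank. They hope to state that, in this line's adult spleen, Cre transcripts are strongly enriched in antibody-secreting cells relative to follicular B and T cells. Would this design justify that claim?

Antibody-secreting cells contain far more RNA than resting lymphocytes, so equal cell numbers do not mean equal template. Could that alone produce the enrichment? A difference of roughly tenfold in RNA per cell is plausible, but it falls well short of a hundredfold, and normalization to reference genes corrects for input. Immunoglobulin messages may make up half or more of a secreting cell's mRNA, yet they dilute Cre and reference transcripts alike. Even a residual bias of severalfold across three validated references would leave strong enrichment.

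Sorting impurities are similarly limited in what they can do. A few RNA-rich secreting cells among the follicular B or T cells would raise the signal there and shrink the measured difference. For a contaminant below 2% to explain the signal in the secreting fraction, it would need around five thousand times the lymphocyte level, assuming comparable RNA content, in all six mice. Nothing in the known distribution of BCMA suggests such a cell.

Genomic DNA deserves attention because a Cre amplicon generally cannot distinguish gene from transcript, and Cre-negative littermates have no such DNA to reveal the problem. However, the RNA is treated with DNase, and carrier samples lacking reverse transcriptase are blank. The littermates separately exclude amplification of an endogenous message abundant in secreting cells. If lymphocyte signals fall below the range of the standard curve, the ratio becomes a lower bound, which still serves a claim of enrichment.

A constitutive Cre could also have been expressed briefly in a precursor or the germline, and small amounts can permanently recombine a floxed allele. That would matter for a claim about selective deletion or lineage labeling. These mice carry no floxed allele, however, and the statement concerns only transcripts present in three adult splenic populations, which the assay measures directly.

With at least a hundredfold difference in every carrier, there is little room for doubt about the direction or strength of the effect, although the exact ratio is less certain. The design justifies the claim as worded, without additional experiments.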